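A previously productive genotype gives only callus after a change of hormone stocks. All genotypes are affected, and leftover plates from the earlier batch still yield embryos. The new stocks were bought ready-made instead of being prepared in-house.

The likeliest cause is that the medium now contains more auxin than you intended. Ready-made solutions commonly come at 1 mg/mL, so if your own were 0.1 mg/mL and the recipe still gives the old volume, you are adding ten times too much. Compare the labels with your old preparation records and recalculate each final concentration, watching for mM versus mg/mL. Check the compound too, since NAA, IAA and 2,4-D are not interchangeable.

If the arithmetic holds, your old stocks may have been weaker than labelled through incomplete dissolving, precipitation or age. The protocol would then be tuned to a lower dose than the written one, and the fix is to reduce the new auxin. The other candidate is a weak cytokinin, which also shifts the balance towards callus. Look for crystals in the refrigerated bottle, check its expiry and storage instructions, and replace it if in doubt. Some solutions are supplied in alkali, so confirm the pH of the finished medium as well.

To separate these in one run, make fresh stocks from powder in your old way and split one batch of basal medium four ways: both hormones homemade, both bought, bought auxin with homemade cytokinin, and the reverse. Add two treatments with the bought pair, using half and one tenth of the auxin. Spread explants from your best genotype across about five plates each, and include any remaining old plates as the positive control.

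If callus follows one bottle, that is your culprit, and recovery at lower auxin gives you a working dose. If even the homemade pair fails while the old plates work, try a lower dose of it and check what else changed, particularly the basal salts, agar and autoclaving.

Meanwhile, return to homemade stocks for routine work, and move some affected cultures to hormone-free medium, since they may form embryos once the auxin is removed. Keep any old stock solution for comparison.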